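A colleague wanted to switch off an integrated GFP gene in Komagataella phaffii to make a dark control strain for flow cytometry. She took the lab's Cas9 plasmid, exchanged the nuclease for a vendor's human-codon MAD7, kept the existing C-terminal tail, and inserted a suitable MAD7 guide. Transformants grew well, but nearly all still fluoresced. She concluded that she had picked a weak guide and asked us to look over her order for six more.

The guide may be weak, but the nuclease construct deserves attention first. Check the inherited tail, which is probably an SV40 nuclear localization signal. Although it serves Cas9 well, it usually leaves human-codon MAD7 almost inactive in K. phaffii. Six new guides could all fail for the same reason.

She should replace it with the host's Set7 signal, placed in frame between the last MAD7 codon and the stop. She should also reconsider the vendor's gene. With Set7, some human optimizations edit most colonies and others only a minority, so changing the signal alone guarantees little. The best choice is an exact copy of a sequence validated with Set7, ordered with reoptimization forbidden. Otherwise, she should compare several versions or use the developer's E. coli-optimized gene.

Support for these pairings is narrow, so she should verify hers against GUT1 by scoring 40–70 random colonies for poor growth on glycerol and sequencing several. Once that works, she can retest the original GFP guide beside a few new ones, and differences among them will be informative.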